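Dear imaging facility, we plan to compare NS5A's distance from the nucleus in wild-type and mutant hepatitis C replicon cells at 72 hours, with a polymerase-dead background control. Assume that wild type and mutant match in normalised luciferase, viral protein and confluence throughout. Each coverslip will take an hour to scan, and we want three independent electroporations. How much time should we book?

The booking depends on whether a change in arrangement could be a side effect of lower overall activity, since a weakened system can look different wherever the damage lies. With poorly replicating NS5A mutants, that can be mistaken for a specific localization defect. Reports are mixed, so we ask users with such mutants to check by adding two unrelated, equally impaired replicons, and not to rely on plasmids alone.

That explanation requires a shortfall, and your mutant has none in either replication or protein. Wild type is already its matched control.

Your three conditions are therefore enough. Book three sessions of three hours, one per electroporation, and scan all conditions in each. Choose positive cells at random, summarise distances per cell, and compare across the three experiments.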